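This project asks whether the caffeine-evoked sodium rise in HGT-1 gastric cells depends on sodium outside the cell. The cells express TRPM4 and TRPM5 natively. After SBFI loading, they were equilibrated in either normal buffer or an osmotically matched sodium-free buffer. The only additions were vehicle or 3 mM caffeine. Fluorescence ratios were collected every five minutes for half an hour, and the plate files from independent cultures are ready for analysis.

**Choice of analysis.** Sodium measurements in this line become hard to interpret when channel blockers are added. TPPO at 500 μM raises the signal unaided, nicotine lowers the resting level, and 9-phenanthrol interferes with SBFI optically. Assigning the response to TRPM4 or TRPM5 therefore rests on knockdown. These wells contain no blocker, and our question concerns only the source of the sodium, so we will compare the buffers directly.

**Outcome.** We will subtract background, form the 340/380 nm ratio R at 30 minutes, and average replicate wells. Within each buffer, the response will be R(caffeine)/R(vehicle) − 1, using that buffer's own vehicle wells.

**Comparison.** Each independent culture will count as one observation. We will compare the two responses with a paired t-test and report their mean difference with a 95% confidence interval. Time courses will be plotted for reference.

**Interpretation.** A rise that appears in normal buffer and disappears without sodium will support entry from outside. We will report percentages as changes in fluorescence ratio, since concentrations would require calibration.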